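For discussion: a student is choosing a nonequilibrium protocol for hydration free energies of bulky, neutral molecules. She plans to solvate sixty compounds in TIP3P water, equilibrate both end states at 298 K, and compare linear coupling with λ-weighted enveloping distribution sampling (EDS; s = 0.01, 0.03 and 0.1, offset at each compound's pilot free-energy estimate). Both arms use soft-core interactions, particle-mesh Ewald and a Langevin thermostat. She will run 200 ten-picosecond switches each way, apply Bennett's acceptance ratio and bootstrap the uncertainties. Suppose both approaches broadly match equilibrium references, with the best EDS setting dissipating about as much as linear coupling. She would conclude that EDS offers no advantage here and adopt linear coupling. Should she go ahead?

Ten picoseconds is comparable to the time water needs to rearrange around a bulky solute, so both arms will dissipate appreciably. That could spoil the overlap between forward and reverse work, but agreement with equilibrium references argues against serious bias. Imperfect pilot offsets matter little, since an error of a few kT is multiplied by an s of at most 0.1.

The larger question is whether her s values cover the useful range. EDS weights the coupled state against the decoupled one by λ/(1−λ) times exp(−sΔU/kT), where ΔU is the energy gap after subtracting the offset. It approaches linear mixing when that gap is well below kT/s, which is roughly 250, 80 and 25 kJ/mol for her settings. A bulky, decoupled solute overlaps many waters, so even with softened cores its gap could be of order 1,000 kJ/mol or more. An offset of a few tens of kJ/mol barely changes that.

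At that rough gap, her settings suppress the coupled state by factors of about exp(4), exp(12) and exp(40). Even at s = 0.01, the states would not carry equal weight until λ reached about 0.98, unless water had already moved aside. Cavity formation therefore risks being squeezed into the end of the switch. Lowering s towards zero removes that delay only by returning to linear coupling. Does the scan have to stop at zero? The potential still reaches both end states when s is negative, and the suppression then becomes an enhancement. Water remaining inside the solute raises the gap, strengthens the coupling and is driven out earlier, while a gap below the offset weakens the coupling. The gap is thus pulled towards the offset, whose placement now matters greatly. Left near the free energy, it would force most of the cavity open at the very start. Swept across the whole range, it should spread that work over the ten picoseconds.

Her tie would therefore speak only for positive s with a fixed offset. Before choosing, she should keep soft cores and compare dissipation again using negative s, starting around −0.02 for a 1,000 kJ/mol range, and an offset moving linearly between the end-state mean energy differences. The work must include the offset's motion, and its final value must be added back to the estimate. I expect less dissipation for bulky solutes, though I cannot say how much.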